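When a condition weakens the marker used to recognise cells, the most altered cells are the easiest to miss. Microglia, the brain's immune cells, are usually selected by the surface protein CD11b. If they develop without the actin regulator Arp2/3, a subset loses much of that protein, for unknown reasons, and routine selection risks discarding it.

**Exercise**

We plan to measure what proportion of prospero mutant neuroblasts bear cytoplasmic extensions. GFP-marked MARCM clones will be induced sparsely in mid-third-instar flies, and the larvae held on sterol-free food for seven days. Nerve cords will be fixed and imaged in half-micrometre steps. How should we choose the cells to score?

**Solution**

The trait being measured reflects a cell state that could also affect the label. Selecting by label would then skew the sample before scoring began. Choosing green cells here corresponds to choosing CD11b-bright microglia: extensions are typical of quiescence, so dropping the quietest cells would probably make extensions seem too rare.

After a week in larvae that cannot pupariate, late-induced prospero neuroblasts become quiescent-like, and many lack GFP while still staining for Miranda. Choose cells in the Miranda channel, taking every member of each contiguous cluster of supernumerary neuroblasts, including those with nuclear staining. Exclude normal neuroblasts by their solitary positions in controls of the same age and diet, because they too grow extensions with age. Then record extensions and GFP separately for each cell.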